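A lipid-transfer mutant of the protein ATG2A fails to rescue cells lacking ATG2A, so transfer must be essential. Convinced? You shouldn't be yet. ATG2A also holds membranes together, and such mutants can be poor at that too. A mutant's label tells you what its maker meant to remove, and may leave out other losses. Keep that in mind as we turn to yeast.

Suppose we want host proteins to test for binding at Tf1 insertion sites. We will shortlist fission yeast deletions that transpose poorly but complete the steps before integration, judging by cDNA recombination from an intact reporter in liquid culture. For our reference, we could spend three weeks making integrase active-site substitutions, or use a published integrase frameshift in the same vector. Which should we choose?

Both are labelled "cannot integrate", so ask what else each one cannot do. When several functions live in one molecule, a broad injury takes out several, and we charge the whole bill to the one we had in mind.

For lipid transfer, read integration. For tethering, read a second talent of integrase, which raises cDNA recombination without catalysing anything. With ATG2A, you may have to leave the two contributions unresolved, but here we can separate them. Dead but stable integrase leaves roughly 67% of wild-type recombination, and no integrase leaves roughly 45%. Our deletions encode the intact protein, so one sitting at 45% is missing a third of its expected signal. The frameshift would put it on our shortlist anyway.

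So spend the three weeks. Make several substitutions, verify that integration is gone and protein levels are normal, and assay them beside the deletions. Draw your line just under their mean, perhaps at 60% if the mean is 67%. Then shortlist only strains above that line, setting aside any whose Gag or integrase is down twofold or more.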